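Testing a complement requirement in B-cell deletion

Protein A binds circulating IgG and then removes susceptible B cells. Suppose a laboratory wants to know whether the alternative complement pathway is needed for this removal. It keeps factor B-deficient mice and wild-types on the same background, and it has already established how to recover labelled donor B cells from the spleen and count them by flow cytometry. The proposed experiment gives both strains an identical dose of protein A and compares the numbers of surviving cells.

An identical dose does not guarantee identical complexes. Animals that develop without an immune gene may have different antibodies, and poorer complexes can produce the whole of an apparent effector defect. Normal total IgG offers little reassurance, because one subclass may support full deletion while the same amount of another supports none that is detectable. The decisive comparison is therefore between strains that have received the same IgG.

1. Form eight groups by crossing genotype, protein A or vehicle, and presence or absence of added IgG. When animals are limited, the four supplemented groups take priority.
2. Bleed the mice beforehand to measure total IgG and subclasses.
3. Inject every supplemented mouse, including vehicle controls, intraperitoneally with 1 mg of polyclonal human IgG from a single batch. Monoclonals are unsafe substitutes because challenge can then be fatal.
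4. After 24 hours, transfer labelled cells from one donor pool, preferably with distinguishable target and non-target B cells. Challenge four hours later.
5. Harvest at 72 hours and confirm serum IgG. Earlier sampling can mistake slow deletion for incomplete deletion.
6. Calculate depletion as 1 − (treated target recovery / mean vehicle recovery), using controls of the same genotype and IgG condition. Give the genotype gap with a confidence interval, and verify that IgG alone removes no cells.

A gap that survives supplementation makes a direct role for factor B more plausible. A gap that closes indicates that factor B is dispensable when suitable IgG is available. Check either conclusion in a downstream knockout and in wild-types acutely depleted of complement, whose immune systems developed normally.

Rescue does not establish that the knockout's own antibodies were abnormal, which requires measuring them. The evidence behind this design is also limited, and added IgG could conceal a small contribution. Where partial effects matter, repeat with a submaximal dose of protein A.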